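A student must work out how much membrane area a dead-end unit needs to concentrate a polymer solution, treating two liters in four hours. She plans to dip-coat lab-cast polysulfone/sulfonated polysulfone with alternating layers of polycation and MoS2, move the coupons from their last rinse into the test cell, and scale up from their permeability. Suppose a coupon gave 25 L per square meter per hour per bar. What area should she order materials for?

A quick calculation from that reading risks specifying too little area, for a membrane that may not retain the polymer. Never-dried MoS2 multilayers on this support can partly peel off in water, and the treatment that largely prevents this lowers permeability.

**Question 1. How should she make coupons worth scaling from?**

She should dry them briefly, because charge attraction cannot be trusted to hold the wet film. Her polycation should be reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), called PrGO. It loses about 20% of its permeability on drying, against about 40% for the free polymer.

She sonicates PrGO and MoS2 separately, each at 0.5 g/L and about pH 7. The support gets 15 minutes in PrGO, a water rinse, 15 minutes in MoS2 and another rinse, repeated to nine bilayers. Delamination starts beyond about twelve. She then dries the membrane for 10 minutes at 60 °C, leaving some water in the support to guard against pore collapse.

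**Question 2. Which measurements show that a coupon is usable?**

She immerses it and looks for loose film, precompresses at 60 psi, and measures permeability at 40 psi. Bare support dried the same way is the comparison, since it also loses permeability. She measures rejection as well, using 300 mg/L of 3350 Da polyethylene glycol and then her own polymer. Fast flow alone is no evidence of an intact coating.

**Question 3. Which number goes into the design?**

Area equals volume divided by the product of permeability, pressure and time. If the supposed 25 came from an intact, undried PrGO coupon, she should expect roughly 20 after drying. At 40 psi, or 2.76 bar, that gives 2/(20 × 2.76 × 4), about 0.009 square meters, before allowing for the feed slowing the flow. She should base her order on the flow measured with her polymer solution through briefly dried PrGO coupons.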